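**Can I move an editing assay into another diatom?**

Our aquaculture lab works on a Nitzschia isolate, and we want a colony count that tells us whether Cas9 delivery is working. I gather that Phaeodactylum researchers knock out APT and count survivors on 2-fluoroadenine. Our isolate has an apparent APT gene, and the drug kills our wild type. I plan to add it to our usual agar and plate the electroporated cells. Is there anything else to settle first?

**Best answer:** The change of species matters, because the Phaeodactylum recipe has a second ingredient whose benefit may not transfer. In that organism, you should include 5 µg/ml adenine with 10 µM 2-fluoroadenine. It gives substantially better knockout recovery and the plates stay selective, even though it is toxic to wild type and the knockouts are missing the salvage enzyme. Drug-only plates can therefore make delivery look worse than it is.

The evidence is slim even there, and the mechanism is unexplained, so test it in Nitzschia. A pathway diagram or a wild-type growth curve cannot settle the question. You need newly edited cells.

Rest one electroporation without selection, starting with two days. Spread equal halves on your lethal drug dose with and without adenine, taking 5 µg/ml as a trial value. Run no-guide cells on both, and assess viability on ordinary agar. Allow two weeks or longer, then restreak and genotype both alleles. Compare (colonies × confirmed edited fraction) / cells plated. Adopt adenine only if that figure rises and the controls stay blank.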